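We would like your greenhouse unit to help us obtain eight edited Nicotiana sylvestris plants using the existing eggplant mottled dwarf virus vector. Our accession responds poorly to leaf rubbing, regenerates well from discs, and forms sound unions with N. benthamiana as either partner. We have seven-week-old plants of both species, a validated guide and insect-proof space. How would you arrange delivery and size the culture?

Graft incompatibility would be the usual concern, but your unions take both ways.

That leaves a free choice of direction between donor and recipient, which people tend to make by following the sap. For cargo that replicates, however, the final level depends on spread within the recipient as well as on import, and an argument from flow alone can pick the wrong end.

It would put your N. sylvestris on top, as a growing sink. In cultivated tobacco that choice gives only about a third of the editing obtained with tobacco as the rootstock, probably because rootstocks become more thoroughly infected. The evidence is limited and your species may differ, but assuming that the top is best could cost you most of your edited tissue.

We suggest four grafts in each orientation, with the same guide. Rootstocks of N. sylvestris should keep several leaves and axillary buds to provide shoots for harvest. We would heal the unions for seven days at 27°C and 80% humidity, then inoculate two N. benthamiana leaves. Sequencing young, symptomatic N. sylvestris leaves should show which arrangement to use.

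We would also discount that reading before sizing the culture. Tobacco yields edited regenerants at around half its leaf frequency, apparently because infected cells regenerate poorly. If your best leaves read 40%, we would provisionally assume 20%, which means 40 shoots on average for eight edited plants. We would start 60 and revise after genotyping the first batch.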